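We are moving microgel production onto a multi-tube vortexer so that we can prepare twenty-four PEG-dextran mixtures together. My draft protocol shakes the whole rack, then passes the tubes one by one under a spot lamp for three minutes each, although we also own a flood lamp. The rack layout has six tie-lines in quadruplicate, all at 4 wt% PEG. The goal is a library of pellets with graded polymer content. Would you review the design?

Change the layout so that overall PEG varies at least twofold, for example 2.2, 3.0, 3.8, 4.5 and 5.3 wt%. With vortexing and immediate curing, pellet polymer content is roughly linear in that quantity, apparently because shaking partly evens out the phases. Six equilibrium tie-lines at 4% could give you much the same product six times. Keep every recipe safely two-phase, with the dextran-rich phase in excess.

Next, eliminate the queue. Your last tube would wait over an hour. Long delays increase polymer content, and one that long may leave hardly any pellet. Illuminate the rack evenly with the flood lamp, or vortex each tube just before its exposure.

Run thermogravimetry on washed, swollen, equally packed pellets, dividing the loss at about 350–425 °C by wet mass. Regress this on overall PEG, allowing an intercept, and read off your library recipes.

Your mixer may homogenize differently, so use the sixth condition to repeat 3.8% on another tie-line and look for agreement. If you later grade by stiffness, account for phase volume ratio too.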